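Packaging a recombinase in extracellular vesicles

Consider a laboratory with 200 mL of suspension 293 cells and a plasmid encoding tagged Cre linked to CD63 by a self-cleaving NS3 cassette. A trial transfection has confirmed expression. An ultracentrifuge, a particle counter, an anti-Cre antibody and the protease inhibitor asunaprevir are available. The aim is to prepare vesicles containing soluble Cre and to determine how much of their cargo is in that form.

The decisive choice is to omit the inhibitor from production. It seems logical to hold the fusion together until sorting is complete and release it later, but cargo loaded this way remains almost wholly tethered. Incubating purified vesicles at 22 or 37°C for up to 72 hours gives no appreciable release. Residual drug may contribute, although drug-free vesicles also stop cleaving, and the cause is unknown. Uninhibited cleavage appears slow enough for some fusion to enter forming vesicles before it is cut.

1. Transfect the cells and grow them at 37°C in serum-free medium without asunaprevir.
2. Set up two small controls. One receives 3 µM asunaprevir to mark intact fusion. The other expresses unanchored Cre, whose passive loading should be negligible.
3. After 48 hours, isolate vesicles at 4°C by differential centrifugation, iodixanol flotation and a PBS wash.
4. Analyze immediately or store at −80°C, with no warm incubation.
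5. Blot cells and vesicles for Cre. Released protein runs at its own mass plus remaining tags, and fusion roughly 60 kDa higher, depending on construct and glycosylation.
6. Calculate cleaved fraction = free/(free + fusion). Compare free signal per particle too, since premature cutting can produce a high fraction in poorly loaded vesicles.
7. Digest aliquots with proteinase K, with and without detergent. Enclosed Cre is lost only with detergent.

If free cargo is scarce, change the production conditions or linker. A DnaB mini-intein modified for C-terminal cleavage can load more, but it too stops cleaving after isolation. Test delivery separately, as it may require about 50 µM chloroquine, titrated for toxicity.

The evidence is qualitative, covers one cargo and producer line, and establishes no release threshold. Lower drug doses, withdrawal before harvest, prolonged dialysis and faster cassettes are untested. Check any of these against drug-free production, with a cleavage time course on an aliquot.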